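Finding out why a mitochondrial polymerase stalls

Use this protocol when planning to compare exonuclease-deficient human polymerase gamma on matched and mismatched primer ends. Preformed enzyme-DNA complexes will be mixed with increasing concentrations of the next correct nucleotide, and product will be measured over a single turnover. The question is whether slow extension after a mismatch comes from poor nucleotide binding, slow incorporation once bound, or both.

Measure binding independently before blaming a stall on weak affinity. When labelled, exonuclease-deficient T7 polymerase adds dTTP after a T:T mismatch, its rate midpoint is over tenfold higher than its net Kd on a dideoxy primer. A good hyperbola and release about thirty times faster than extension do not prevent this. Whether polymerase gamma shares the gap has to be tested.

1. Fit rates to k = kmax[N]/(Km + [N]) and record Km. This name describes the curve without presuming what sets it.
2. Establish a fluorescent nucleotide-binding signal on a dideoxy version of each substrate. Removing the 3′-OH lets binding equilibrate without extension. If no independent binding measurement is workable, stop at Km and kmax.
3. Match label, buffer, free Mg2+ and temperature between assays, repeating the rates if you introduce a label. Otherwise the conditions could create a difference. Remember that nucleotide binds Mg2+.
4. Run one equilibrium titration per substrate, beginning at one-fiftieth of Km or less. Binding may be nearly saturated well before the rate is.
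5. Correct for inner filtering and continue until the corrected signal levels off, because absorption can imitate quenching. Record the net Kd, which includes conformational changes, together with its primer.
6. Compare midpoints. Within about twofold, Km serves as an approximate net Kd. Beyond that, neither can be assumed to give normal-primer affinity. In T7, the dideoxy end itself probably tightens binding about threefold, accounting for only some of the gap.
7. Pursue disagreement by stopped-flow fluorescence with the normal primer. First compare release with extension, because slow release alone can separate Km from Kd. Then fit traces and product formation together, enlarging the scheme only when it fails. State the scheme, since the Kd depends on it.

Attribute the stall to weaker binding only if the reconciled affinities show it. Otherwise, describe it through Km and kmax.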